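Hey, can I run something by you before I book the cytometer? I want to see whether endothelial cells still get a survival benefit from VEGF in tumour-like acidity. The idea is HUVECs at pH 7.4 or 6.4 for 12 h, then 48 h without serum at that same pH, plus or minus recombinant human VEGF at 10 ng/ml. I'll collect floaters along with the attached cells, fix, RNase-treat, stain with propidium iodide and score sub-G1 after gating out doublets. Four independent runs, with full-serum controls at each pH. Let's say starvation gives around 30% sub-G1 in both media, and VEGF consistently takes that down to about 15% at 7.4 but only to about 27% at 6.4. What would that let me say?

If this misled you despite good controls, I'd look first at the pH during those 48 hours, since full-serum wells wouldn't reveal drift. But drift towards neutral would tend to restore VEGF's benefit and shrink your difference. A plunge well below 6.4 is unlikely with starved HUVECs in suitably buffered medium, and checking the spent medium would settle it.

The other blind spot is that sub-G1 counts DNA fragmentation, so it can miss necrosis or cells that have disintegrated. To fake your result, acid would have to hide many deaths specifically in the wells without VEGF, masking a rescue of about 12 more percentage points. With floaters collected and starvation giving the same 30% at both pH values, that seems unlikely.

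I'd book the cytometer. Those numbers would let you say that acidity markedly weakens VEGF's protection against starvation-induced apoptosis in HUVECs, measured as sub-G1, at 10 ng/ml. The benefit falls from 15 percentage points to about 3, or from halving apoptosis to cutting it by a tenth. Test the pH-by-VEGF interaction and say "blunted", since a small benefit may remain. You wouldn't yet know whether the cause lies in VEGF availability, its receptor or downstream signalling.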